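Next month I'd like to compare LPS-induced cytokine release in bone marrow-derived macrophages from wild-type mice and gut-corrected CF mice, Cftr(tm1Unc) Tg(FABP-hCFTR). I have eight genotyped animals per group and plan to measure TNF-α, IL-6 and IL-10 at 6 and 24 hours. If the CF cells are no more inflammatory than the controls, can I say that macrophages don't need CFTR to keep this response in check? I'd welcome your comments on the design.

No, because those macrophages express the human CFTR transgene, which genotyping won't tell you. Expect largely wild-type cytokine responses with lower TNF-α, whereas patients' monocyte-derived macrophages release more TNF-α than healthy cells.

Why the mismatch? Human CFTR may stand in for the mouse protein and mask hyperinflammation, though simple substitution wouldn't explain the lower TNF-α. Species, cell source or culture conditions could also be responsible. Your decision doesn't depend on the explanation, since both groups express CFTR regardless.

First, take RNA from differentiated cells of each genotype and treat it with DNase. Run parallel RT-PCRs with primers that pick up human and mouse CFTR, and sequence what amplifies. Human sequence in the CF cells shows transgene expression as long as the no-reverse-transcriptase control is empty.

Next, try Cftr-null, F508del or G551D donors, making sure the line isn't also gut-corrected. That eliminates the confound but doesn't promise hyperinflammation. Complete knockouts often die early from gut obstruction, so run your time course on a handful of transgene-free animals and their littermates first.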